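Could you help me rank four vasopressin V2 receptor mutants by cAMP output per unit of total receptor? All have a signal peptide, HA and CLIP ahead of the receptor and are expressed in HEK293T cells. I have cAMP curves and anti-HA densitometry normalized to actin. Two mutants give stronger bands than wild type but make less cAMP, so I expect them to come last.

Secure the denominator before ranking anything. With those extracellular tags, anti-HA can overlook mature, N-glycosylated receptor even on a denaturing gel. A mutant that matures poorly could then look more abundant than wild type while actually being scarcer.

1. Express each construct again, adding untransfected cells and a well kept in about 6 µM tunicamycin throughout expression.
2. Warm cleared lysates in reducing sample buffer at 60–65 °C, without boiling. Probe duplicate blots with anti-HA and a CLIP-reactive anti-SNAP antiserum.
3. Identify the forms on the anti-SNAP/CLIP blot. Disregard bands shared with untransfected cells. The mature form is the slower band that tunicamycin replaces with a faster one.
4. From that blot, subtract background and compute total = (mature + immature) / actin. Divide cAMP output by this total.
5. Report mature / (mature + immature) beside each rank, and check surface delivery with a cell-impermeant CLIP substrate. Low output may reflect poor processing as well as poor coupling.

This antibody problem has only narrow support and may spare your constructs. Your existing densitometry is usable if the duplicate blots show the same pattern.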